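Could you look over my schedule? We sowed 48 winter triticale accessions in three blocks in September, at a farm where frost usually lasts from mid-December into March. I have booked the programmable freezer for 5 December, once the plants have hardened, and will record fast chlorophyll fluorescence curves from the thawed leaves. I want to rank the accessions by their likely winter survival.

Rebook for February, before spring growth, and pick only undamaged leaves. Newly hardened foliage predicts survival poorly, whereas weeks of natural frost make it more informative.

From the curves, obtain trapping (TRo/CS), electron transport (ETo/CS) and reaction-center density (RC/CSo and RC/CSm). Correlate each with dissipation (DIo/CS) across accession means, which requires no survival records. If all four correlations are negative, rank the highest scorers as hardiest. Positive or mixed signs call for later sampling. This screen has limited validation, so verify your key selections with whole-plant regrowth tests.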